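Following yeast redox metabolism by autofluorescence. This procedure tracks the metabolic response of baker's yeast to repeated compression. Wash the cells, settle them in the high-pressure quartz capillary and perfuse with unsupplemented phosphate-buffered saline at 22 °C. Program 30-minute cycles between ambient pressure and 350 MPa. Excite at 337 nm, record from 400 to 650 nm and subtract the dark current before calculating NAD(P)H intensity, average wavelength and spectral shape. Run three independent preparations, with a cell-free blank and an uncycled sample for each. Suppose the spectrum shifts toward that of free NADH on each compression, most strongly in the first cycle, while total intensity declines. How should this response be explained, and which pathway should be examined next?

Let's put the pressure beside what yeast can tolerate. Roughly, growth stops around 50 MPa, killing becomes substantial around 200 MPa, and minutes at 300 to 350 MPa inactivate most cells. If half our cycle is spent compressed, we give them about 15 minutes of a food-preservation treatment. Membranes become leaky, and many enzymes dissociate or unfold, so later cycles act mostly on dead cells.

Now we ask what the spectrum reports. Bound NADH emits near 440 to 450 nm, while free NADH emits near 460 to 470 nm and is several times dimmer. Releasing it from proteins therefore gives us both the shift and the intensity loss without any change in redox state. Perfusion then washes out leaked cofactor. We expect the largest response first, because that compression uses up most of the intact bound pool. Smaller repeats can come from reversible pressure effects on the remaining binding and fluorescence. Neither the blank nor the uncycled sample would expose this.

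We also have phosphate buffer acidifying by roughly one pH unit at this pressure. That could add to the damage, but changing buffer wouldn't rescue the cells.

So we should read this as pressure-driven cofactor release, cell killing and leakage, which gives us no pathway to pursue yet. We should plate cells and check propidium iodide uptake after one cycle, look for NADH in the effluent, and cycle killed cells for comparison. To study metabolism, we should drop to roughly 10 to 40 MPa, supply glucose, and confirm that viability and the spectrum recover.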